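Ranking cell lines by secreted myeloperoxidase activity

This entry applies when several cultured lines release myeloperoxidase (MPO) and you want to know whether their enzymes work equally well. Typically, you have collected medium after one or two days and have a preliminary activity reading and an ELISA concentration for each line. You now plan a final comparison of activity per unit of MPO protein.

1. Include catalase throughout conditioning, because peroxide in medium irreversibly inactivates MPO, unequally across lines, while ELISA still counts it. Use complete medium, exclude light, and renew daily.
2. Titrate from around 0.5 µM to a plateau shared by all lines, since no optimum is established. Keep catalase-free controls to expose the loss.
3. Harvest with 50 nM catalase to continue protection.
4. Immunocapture and wash before TMB development, because catalase destroys the assay's peroxide.
5. Normalize to separate ELISA wells. Only differences remaining under full protection suggest intrinsically different enzymes.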